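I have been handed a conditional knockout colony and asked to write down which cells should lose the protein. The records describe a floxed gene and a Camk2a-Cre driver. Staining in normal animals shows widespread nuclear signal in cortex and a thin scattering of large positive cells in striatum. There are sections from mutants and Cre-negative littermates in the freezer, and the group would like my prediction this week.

Those large, scattered cells look like cholinergic interneurons. It would be easy to list them as spared because Camk2a suggests projection neurons, but the BAC iCre line recombines in something like four out of five. I will treat them as targeted until I know otherwise.

First I need the precise strain. That figure has a slim basis and may not transfer to other Camk2a drivers.

Then I will co-stain controls for ChAT, checking how many cholinergic cells express the protein and what fraction, f, of expressing cells are cholinergic. A reporter cross will eventually give me r, the recombined fraction of ChAT cells. The proportion of positive nuclei left should be 1 − f × r, if other expressing cells escape and the protein has turned over. For BAC iCre, with f near 1 and efficient deletion, my provisional answer is only 10–20%.

The frozen sections let me test this now. I will compare protein-positive densities at matched levels and tally ChAT cells separately, since a vanished nuclear signal need not mean a vanished neuron.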